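Conditions chosen to drive one reaction can drive a second, leaving molecules that were never meant to be there. Discharge sources for mass spectrometry normally just add a proton to a vapour. In very dry gas, however, they shatter small ketones, probably because a more energetic proton donor takes over. The operator sees plenty of fragments and hardly any intact compound.

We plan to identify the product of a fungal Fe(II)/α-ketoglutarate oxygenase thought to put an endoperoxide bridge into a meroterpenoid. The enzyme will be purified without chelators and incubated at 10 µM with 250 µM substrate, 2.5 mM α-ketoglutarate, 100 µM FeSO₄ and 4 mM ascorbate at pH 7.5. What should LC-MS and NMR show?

Here too, a fragile product sits beside something reactive enough to do more than its assigned job. Iron corresponds to the proton donor, and the endoperoxide to the ketone. Most of the iron will be unbound, and ascorbate keeps it reduced, so it can probably break the O–O bond and start a rearrangement. Unlike a fragment, the resulting isomer weighs the same as its parent. Expect the right mass, but possibly a structure with no peroxide, and hence the wrong function for the enzyme. The evidence comes from one enzyme, so check yours as follows.

1. Begin with no added iron, relying on the metal that copurifies with the protein.
2. Use 100 µM FeSO₄ only in a parallel tube.
3. Incubate both at 30 °C for 2.5 hours, sampling earlier too, and quench without acid.
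4. Compare retention times at each candidate mass. Suspect any peak that replaces another of equal mass when iron is added.
5. Scale up the condition that preserves the displaced product for NMR.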